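Why might including more of a sample reveal less? In rapid Nanopore sequencing, extra DNA extract can produce a worse library of readable molecules. The extract brings its elution buffer, which reportedly inhibits preparation, possibly through the preservative azide.

In seawater analysis, combining two surfactant extracts can make positively charged surfactants undetectable. Negatively charged ones probably pair with them and exclude the measuring dye. Both additions import an interferent.

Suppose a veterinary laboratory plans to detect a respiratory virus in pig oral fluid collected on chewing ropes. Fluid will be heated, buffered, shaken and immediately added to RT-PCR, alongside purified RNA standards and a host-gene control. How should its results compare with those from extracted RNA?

Shaking likewise includes more of a crude sample, and whatever comes along may impair detection. Feed and mouth debris correspond to the buffer and the masking surfactants. We should suspect later threshold cycles and lightly infected pens declared clear.

In human saliva tested directly for SARS-CoV-2, resuspension can cause such false negatives, probably through inhibitory particles. Even there laboratories disagree, and pig fluid needs its own test.

Let the heated, buffered fluid stand for at least five minutes and pipette only supernatant. Compare shaken and settled portions of individually spiked fluids; if sediment interferes, settled portions should amplify earlier. Confirm doubtful negatives by extraction, because settled human saliva can lose viral signal while its host control, RNase P, amplifies normally.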